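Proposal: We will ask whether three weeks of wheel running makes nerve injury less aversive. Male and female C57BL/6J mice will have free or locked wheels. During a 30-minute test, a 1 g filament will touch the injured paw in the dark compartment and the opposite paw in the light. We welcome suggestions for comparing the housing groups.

Review: Each housing group contains two kinds of animal, and a change confined to one kind shrinks when both feed a single number. Worm researchers meet this when stimulated neurons lose a tagged peptide but the scavenger cells collecting it get no brighter, probably in part because other neurons supply it constantly.

Your females could be the unchanging contribution. This test can produce avoidance in males and none in females, with no obvious difference in total time in light. The evidence is slight and the reason unknown, but if it happens here, running will have nothing to reduce in half your mice, and you could dismiss a real benefit.

Please validate the locked-wheel controls separately by sex. Calculate each animal's change in percent time in light from the first five minutes to the last, then examine the mean, its confidence interval and how many animals rise. Controls should favour the dark but increasingly leave it. Combine the sexes only if both pass and respond similarly. If either fails, show its data and call the effect of running inconclusive for that sex.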